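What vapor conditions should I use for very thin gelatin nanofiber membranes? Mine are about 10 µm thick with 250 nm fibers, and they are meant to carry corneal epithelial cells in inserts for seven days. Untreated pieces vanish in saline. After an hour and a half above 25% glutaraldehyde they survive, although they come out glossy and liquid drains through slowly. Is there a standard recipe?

The usual first move is to dilute the glutaraldehyde or shorten the exposure, but that costs stability. At 15% or below, expect a day in buffer at best. Your gloss suggests that humidity has fused the fibers, so keep your conditions and change what lies beneath the gelatin.

Lay down approximately 175 µm of polyvinylpyrrolidone (PVP) fibers first. Try 1.3 MDa PVP at 10% w/v in ethanol, 5 mL/h and 10 kV, near 30 °C and 20% relative humidity. Collect your gelatin on that, and crosslink without separating them, using a closed container in a fume hood.

Don't be alarmed when the underside turns to film. The PVP apparently takes the moisture, while the gelatin stays fine and porous. Fasten the dry sheet in your insert, gelatin side up, and immerse it so the backing dissolves. Quench in 2 M glycine for four hours, wash twice with buffered saline and transfer to medium.

This has had little validation, so inspect both faces by electron microscopy and run a PVP-free piece alongside.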